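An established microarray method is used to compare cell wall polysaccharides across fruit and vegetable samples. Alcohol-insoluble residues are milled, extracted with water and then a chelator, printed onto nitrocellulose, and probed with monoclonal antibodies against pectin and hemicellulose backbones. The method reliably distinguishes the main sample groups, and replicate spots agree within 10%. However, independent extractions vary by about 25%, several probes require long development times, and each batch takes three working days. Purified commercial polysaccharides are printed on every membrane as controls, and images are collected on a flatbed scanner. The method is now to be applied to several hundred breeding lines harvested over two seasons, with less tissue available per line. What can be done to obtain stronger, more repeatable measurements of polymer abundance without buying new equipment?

The biggest gain should come from adding an alkaline extraction. Water and chelator leave most hemicellulose in the pellet, and alkali both releases it and removes esters that hinder many backbone antibodies.

1. Mill uniformly, destarch starchy samples, and weigh 5 to 10 mg of residue. Use a fixed 30 µL of extractant per mg, shaking with a bead.
2. Extract with 50 mM CDTA, then 4 M NaOH containing 0.1% sodium borohydride, for two hours each. Drop the water step unless that fraction matters. Dilute or neutralize alkaline extracts consistently to protect the nitrocellulose.
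3. Treat part of the CDTA extract with 0.1 M NaOH for 30 minutes on ice, then neutralize, so that esterification differences do not masquerade as abundance. Probe its homogalacturonan with LM19, keeping untreated extract for ester-dependent probes such as JIM7 and LM20.
4. Print four dilutions, fix development times, disable automatic scanner adjustments, and quantify only unsaturated spots.
5. Extract in duplicate, randomize lines and seasons across batches, and normalize to a pooled residue extracted in every batch, since commercial standards miss extraction variation. Make enough for both seasons.

Pilot this on six contrasting samples in triplicate, aiming for extraction CVs below 15%. If scatter persists, check weighing error and pellet carryover. Results remain relative within each antibody, so confirm shortlisted lines by monosaccharide analysis.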